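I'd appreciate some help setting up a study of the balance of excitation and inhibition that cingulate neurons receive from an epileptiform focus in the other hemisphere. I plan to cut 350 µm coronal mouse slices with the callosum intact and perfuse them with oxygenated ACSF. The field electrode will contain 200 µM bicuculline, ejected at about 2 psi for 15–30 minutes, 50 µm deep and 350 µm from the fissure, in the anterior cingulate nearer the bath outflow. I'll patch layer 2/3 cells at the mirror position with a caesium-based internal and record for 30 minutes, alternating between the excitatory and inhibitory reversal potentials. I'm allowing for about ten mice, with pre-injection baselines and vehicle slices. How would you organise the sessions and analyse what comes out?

Your patched cells will be only about 700 µm from the bicuculline pipette, and any drug reaching them would reduce the inhibition you are measuring. However, the source is small and just 50 µm deep, so most drug will escape into the bath long before diffusing that far. The fissure interrupts the direct tissue path, and the flow carries escaped drug away from the recorded side. Your arrangement should keep the disinhibition local.

I would use one injection per slice, interleaving bicuculline and vehicle slices within each mouse. Record the baseline, eject until field discharges are stable, and then record for your 30 minutes, keeping the injected side downstream. Alternate one- to two-minute blocks near −70 mV and 0 mV, corrected for junction potential, and vary which comes first. Include QX-314 in the internal, and exclude cells whose series resistance changes by more than about 20%.

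Align currents to the onset of each field discharge. For each cell, measure response probability, latency, peak and charge in a fixed window, then divide by driving force to obtain conductances and calculate E/(E+I). Because excitation and inhibition come from different events, check that field discharges are comparable between blocks. Callosal excitation followed a few milliseconds later by inhibition would fit feedforward recruitment.

Use baseline and vehicle recordings to establish background activity, and analyse with a mixed model nesting cells within slices and mice, showing each mouse's mean.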